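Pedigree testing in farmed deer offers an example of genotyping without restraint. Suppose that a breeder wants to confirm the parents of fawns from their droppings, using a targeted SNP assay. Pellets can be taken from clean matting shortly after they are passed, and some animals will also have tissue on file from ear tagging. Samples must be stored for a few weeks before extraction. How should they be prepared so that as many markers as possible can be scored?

Faecal DNA is a mixture from the animal, its microbes and its food, so plentiful DNA does not guarantee a full genotype. Handling matters greatly. In fresh koala pellets, the obvious course of freezing now and shaving later leaves about two thirds of loci unscored. Washing leaves about a sixth, almost matching tissue.

To wash, place an intact pellet in 800 µL of PowerFecal Pro CD1 lysis buffer in a 5 mL tube within two hours of defecation. Invert ten times, withdraw the pellet and freeze the liquid immediately at −20°C. Extract from it within a month.

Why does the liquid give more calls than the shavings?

The cause is not settled. Washing may free host cells from the surface into a fairly clean liquid, or part of the benefit may come from not freezing the whole pellet. The improvement in koalas is consistent either way.

It has not been established for deer. The breeder should therefore process matched pellets both ways, under real farm storage conditions, and choose washing if it scores more markers and agrees with the ear tissue.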